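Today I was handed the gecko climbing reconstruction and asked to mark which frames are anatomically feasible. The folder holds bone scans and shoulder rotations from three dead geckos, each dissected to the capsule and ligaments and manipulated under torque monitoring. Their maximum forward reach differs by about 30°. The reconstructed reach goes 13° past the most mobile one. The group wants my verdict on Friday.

My default would be to fail every frame outside the measured range, but that treats three dissected shoulders as the limit for all living geckos. Even with perfect technique, a fourth would exceed their maximum a quarter of the time. An extra 13° is unremarkable beside a 30° spread.

I will list the endpoints with their other two rotations, then look for sparse sampling or low stopping torques near full reach. For each disputed frame A, I need the minimum of arccos((trace(AᵀB) − 1)/2) over measured rotation matrices B. Scoring each gecko against the remaining two gives me a yardstick, though it will not tell me whether all three were pushed too gently.

I will fail frames with colliding bones, a dislocated shoulder or an excess far beyond that yardstick. Other outlying frames get marked "not excluded", and I will show the reconstruction under recorded and relaxed limits. I have little evidence on how geckos differ in life, so on Friday I will request X-ray video of complete climbing strides.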